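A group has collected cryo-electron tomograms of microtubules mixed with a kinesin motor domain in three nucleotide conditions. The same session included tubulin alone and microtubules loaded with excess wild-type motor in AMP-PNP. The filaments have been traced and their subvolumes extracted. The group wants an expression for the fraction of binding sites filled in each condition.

The customary measure is the 80 Å layer line, but it confuses missing motors with moving ones.

Let a fraction f of sites, spaced 80 Å apart, carry a head. An axial shift z changes that head's phase by 2πz/80. Averaging over Gaussian shifts of root-mean-square size σ gives an amplitude proportional to f × exp(−2π²σ²/80²). Squaring gives:

I ∝ f² × exp(−4π²σ²/80²).

Thus a full lattice with σ = 15 Å and a rigid, half-filled lattice both give about one quarter of the maximum.

Displacement spreads density but conserves its integral. Therefore, average subvolumes regardless of apparent decoration, matching protofilament number, defocus and missing-wedge orientation. Collapse each average along its axis, scale to the tubulin wall, and integrate an outer shell broad enough to contain displaced heads. This integral, M, is approximately linear in f, so:

f ≈ (M − M_bare)/(M_saturated − M_bare).

Substantial density with a faint line then implies disorder. The estimator still needs validation against your controls and can miss extremely mobile heads, so confirm disagreements by co-sedimentation under matching conditions.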